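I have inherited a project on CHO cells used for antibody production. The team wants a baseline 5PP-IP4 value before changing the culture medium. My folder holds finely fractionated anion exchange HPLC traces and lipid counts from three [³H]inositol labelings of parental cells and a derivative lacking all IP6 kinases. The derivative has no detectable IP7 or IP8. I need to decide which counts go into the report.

I shouldn't accept the whole matching peak, because something unidentified may co-elute. Nor should I write it off, since most can be IP6K-dependent even at rest. I'll use standards to fence off the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, whose increase in a knockout would disguise the drop. Then I'll take the lipid-normalized knockout-to-parental ratio at the 5PP-IP4 position, R, and credit 1 − R of the parental peak to IP6Ks. That runs low if the unknown material increases too. I anticipate a steep, incomplete drop, though CHO cells may behave differently.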